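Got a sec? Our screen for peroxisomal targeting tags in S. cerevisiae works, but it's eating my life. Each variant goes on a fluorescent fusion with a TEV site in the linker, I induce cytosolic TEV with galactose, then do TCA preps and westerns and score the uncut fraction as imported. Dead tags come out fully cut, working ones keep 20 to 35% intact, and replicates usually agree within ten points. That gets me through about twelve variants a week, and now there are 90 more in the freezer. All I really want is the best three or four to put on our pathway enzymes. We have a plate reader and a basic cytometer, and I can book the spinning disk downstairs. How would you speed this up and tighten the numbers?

I'd stop blotting and score where the fluorescence ends up. Uncut doesn't equal imported: peroxisomes take in folded proteins with bound partners, so TEV probably rides in on your reporter and keeps cutting. That could explain your 20 to 35% ceiling, and tighter blots could still score fast and slow tags alike. Location records which came first, since cutting before import strands the untagged fragment in the cytosol, while cutting afterwards leaves it inside.

If cleavage separates your fluorophore from the tag, image the existing strains in a concanavalin A coated 96-well glass plate on the spinning disk. Keep TEV on, because slow tags also give clean dots without it, and induce for several generations to dilute previously imported reporter. Pilot a dozen blotted tags with no-TEV, dead-tag and pex5 deletion controls, and pick one TEV level that leaves both pools measurable. Tags that blot alike but image differently would show that the blots hide differences.

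Then automatically score a few hundred cells per variant, including your earlier working tags, ideally with a second color marking peroxisomes. Rank by the background-corrected ratio of peroxisomal to cytosolic mean brightness. The imaging takes a day or two.

If you need to reclone anyway, you could use the cytometer. Rebuild the reporter so that cleavage exposes an N-degron on the fluorescent protein, with the targeting tag at the C terminus. Cytosolic protein is then destroyed, while imported protein should stay bright even if cut. Add an untargeted second color for expression, integrate at one locus, and read the ratio. Grow three transformants each in deep-well plates in raffinose, add 2% galactose, and collect 10,000 cells at perhaps four to six hours, alongside uninduced wells. Put no-tag and strong PTS1 controls on every plate, and check a dozen against imaging before recloning all 90.

Finally, test the best six to eight on your actual enzymes and choose by titer, because the cargo changes how well a tag works.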